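**Choosing endpoints**

Dividing by urine's total solute concentration is meant to remove the effect of drinking. Some signals, such as instrument background, do not dilute with the urine, so the division makes them appear to rise in well-watered subjects.

Chlorine analysts similarly correct their signal against the lead-containing ions that detect it. Phosphorus removes more of these ions than of the signal, probably because its products remain reactive, and chlorine reads high. Both corrections assume a response that the sample does not deliver.

**Worked case**

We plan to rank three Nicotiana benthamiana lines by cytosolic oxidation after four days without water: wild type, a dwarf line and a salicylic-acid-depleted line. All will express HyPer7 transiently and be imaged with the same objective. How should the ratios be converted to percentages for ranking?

Conversion needs a zero, conventionally each line's reading in dithiothreitol (DTT). Genotype can disturb that reference as phosphorus disturbs the lead ions. A line with an elevated zero would look less oxidised, and might wrongly be ranked best protected.

DTT can oxidise HyPer7 in salicylic-acid-depleted leaves, probably by eliciting peroxide, and the other lines are untested under drought. Therefore compare 10 mM DTT with mock at three minutes in every line and watering condition, rejecting it wherever the ratio does not drop. Also test cytosolic ascorbate peroxidase, without DTT, against an enzyme-free control, and adopt whichever single treatment reproducibly reads lowest. If any line lacks a valid floor, rank all three on a labelled wild-type scale, provided their peroxide maxima are similar.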